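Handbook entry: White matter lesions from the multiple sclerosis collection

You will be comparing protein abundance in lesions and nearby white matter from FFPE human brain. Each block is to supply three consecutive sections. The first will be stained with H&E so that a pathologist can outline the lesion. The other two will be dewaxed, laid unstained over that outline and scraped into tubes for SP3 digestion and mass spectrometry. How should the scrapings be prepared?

Use the standard preparation, with reduction and alkylation in the lysate. That order causes trouble when the FFPE brain being digested is itself H&E-stained. It then loses up to 80% of the peptide, and the proteins need to be washed on the beads beforehand. Here the dyes stay on the guide slide and never enter the tube, so there is nothing to change.

1. Scrape the lesion and comparison regions into separate tubes, noting the area and section thickness. These figures let you relate recovery to the amount of tissue.
2. Extract in SDS/Tris with the lab's normal FFPE heating program. Detergent and heat release proteins from fixed tissue.
3. Add DTT to the lysate at 10 mM and hold it at 50 °C for 45 minutes. This opens disulfide bonds.
4. Cool the tubes, add iodoacetamide to 20 mM, and leave them for 45 minutes at 22 °C in the dark. Capping the cysteines stops the bonds from re-forming, and darkness protects the reagent.
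5. Add SP3 beads and bind the proteins with acetonitrile. Once captured, the proteins can be held on a magnet while the liquid is removed.
6. Wash the beads as normal. This clears SDS and leftover reagents that would interfere with digestion or measurement.
7. Resuspend in digestion buffer, digest with trypsin and collect the liquid from the beads. It contains the peptides you will analyze.
8. Measure the peptide yield, then inject equal amounts. Recording the yield first shows up weak preparations that equal loading would disguise.

File the H&E slide as the record of where you sampled, and take all the scrapings through these steps in the order given.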